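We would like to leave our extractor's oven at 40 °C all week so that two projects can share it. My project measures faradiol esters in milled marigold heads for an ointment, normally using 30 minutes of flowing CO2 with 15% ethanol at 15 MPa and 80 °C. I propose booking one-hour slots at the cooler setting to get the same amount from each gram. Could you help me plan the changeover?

The level at which an extraction's cumulative yield flattens can depend on the conditions, and for marigold faradiol esters at 15% ethanol it is lower at 40 °C than at 80 °C. Your second half hour will add only about a tenth once that curve has flattened, leaving you short.

Results are not the same in every lab, and some weaker extractions keep climbing, so use your first booking to look at your own curves. For each temperature, pack 1 g of flowers with 1 g of diatomaceous earth in a 5 mL vessel. Extract with 15% ethanol at 15 MPa and 3 mL/min total flow, taking six ten-minute fractions. Measure the esters by calibrated chromatography and plot the summed yield per gram.

Look chiefly at the last three fractions of the cool run. Only a continuing rise, large enough to repay the time and solvent, would justify hour-long slots. Expect instead a curve that settles below the hot one. On seeing that, keep your 30-minute method and arrange separate days for running the oven at 80 °C.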